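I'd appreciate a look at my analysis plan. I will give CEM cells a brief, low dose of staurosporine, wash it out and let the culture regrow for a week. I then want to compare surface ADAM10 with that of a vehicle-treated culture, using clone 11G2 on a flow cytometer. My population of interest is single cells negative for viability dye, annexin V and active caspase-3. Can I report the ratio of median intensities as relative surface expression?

Yes, you can. The trouble with 11G2 arises in apoptotic cells. Within about three hours of staurosporine treatment, nearly all apoptotic CEM cells stop staining, and the antibody alone cannot say whether their ADAM10 is concealed or gone. Your population is negative for both annexin V and active caspase-3, which excludes those cells, including the early ones that a viability dye would let through. Non-apoptotic cells still stain, even in a culture that has received the drug.

Stain equal numbers of intact cells from both cultures with the same titrated amount of 11G2. Keep calcium in the buffer so that annexin V stays bound, and acquire the samples with identical settings. Apply your planned gates, subtract each culture's own background from its median, and divide the regrown culture's value by the vehicle value.

This question needs no second antibody or biochemical confirmation. Go ahead with 11G2, and report the ratio as relative surface ADAM10 on the healthy cells.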